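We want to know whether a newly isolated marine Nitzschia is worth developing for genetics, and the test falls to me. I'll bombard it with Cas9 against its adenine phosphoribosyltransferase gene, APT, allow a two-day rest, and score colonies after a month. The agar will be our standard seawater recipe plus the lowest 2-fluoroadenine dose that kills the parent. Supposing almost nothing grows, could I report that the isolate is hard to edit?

I'd be judging the organism through a selection calibrated entirely on cells that are meant to die. That establishes stringency, but says nothing of how well the intended survivors fare. Filling the gap with pathway logic is risky, since an ingredient that looks pointless, or even harms the parent, can turn out to help new mutants.

In my plan the unexamined choice is the absence of adenine. If it matters here, my colony count will understate editing, and we could shelve a tractable diatom. Bare plates would show only that this combination of delivery and selection yielded little.

I know it matters in Phaeodactylum, where APT knockouts should be selected on 10 µM 2-fluoroadenine with 5 µg/ml adenine. Recovery is substantially better and selection still works, despite the toxicity to wild-type cells and the knockouts' missing salvage enzyme. As the cause is unknown, being another diatom guarantees nothing.

Before reporting, I'll put equal halves of one bombardment on my drug plates with and without 5 µg/ml adenine, each with a guide-free control. More sequence-confirmed knockouts with adenine, alongside clear controls, would implicate my original medium. If both halves fail, I'll examine delivery and guide activity before blaming the isolate.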